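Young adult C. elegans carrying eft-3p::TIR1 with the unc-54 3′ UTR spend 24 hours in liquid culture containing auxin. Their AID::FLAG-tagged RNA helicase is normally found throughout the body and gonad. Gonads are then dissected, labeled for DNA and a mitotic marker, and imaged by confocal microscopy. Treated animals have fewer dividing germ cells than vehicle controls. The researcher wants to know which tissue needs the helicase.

**1. Does this result show somatic action?**

No. Despite its somatic design, this driver can remove germline protein, which could itself explain the reduced division. That finding rests on one target under prolonged exposure, and other labs report mixed results, so test this 24-hour treatment directly.

**2. How can fixed gonads provide that test?**

Stain for FLAG and an independent germline marker, using identical imaging settings. Average three distal regions in the middle plane, avoiding somatic cells. The fraction remaining is (test − background)/(reference − background). Use untagged animals with driver and marker for background, and tagged animals without TIR1 for reference. Measure vehicle controls too, because they may already be partly depleted.

**3. Which comparison locates the requirement?**

Compare germline depletion by sun-1p::TIR1 with intestinal (ges-1p) and sheath (lim-7p) depletion, staining each. Reduced division with germline helicase preserved establishes non-autonomous action. A sun-1p phenotype indicates a germline role. No phenotype, despite depletion at least as deep as with eft-3p, means germline loss alone is insufficient. Cross-check with germline-restricted versus whole-animal RNAi.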